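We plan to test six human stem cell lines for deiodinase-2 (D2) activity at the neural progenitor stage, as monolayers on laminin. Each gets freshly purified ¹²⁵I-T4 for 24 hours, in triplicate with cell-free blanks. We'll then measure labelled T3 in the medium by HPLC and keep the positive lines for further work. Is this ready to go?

Best answer: Your assay asks the cells to make a product, spare it and export it, while you only care about the making. Any test with added hurdles undercounts, because failing a later one looks the same as never starting. Fungal geneticists meet this when they score cell fusion by colony counts: some mutants fuse perfectly well but yield few colonies, probably because the fused cells don't grow.

For you, the hurdle is T3 reaching the medium, and the cost would be rejecting lines with good D2. Precursor-rich cerebral organoids around day 20 give no detectable T3 in this very assay despite having active enzyme. They may retain the hormone, though that is untested, and their deiodinase-3 (D3) may degrade it. Whether monolayers behave likewise needs checking.

So measure D2 in sonicates of sister wells before rejecting anything. As a starting point, use 50–100 µg protein in 200 µL with 20 mM dithiothreitol, about 100,000 cpm tracer and 1–2 nM T4. Add 10 nM unlabelled T3 to compete for D3. After 1–3 hours at 37°C, extract the whole reaction with two volumes of cold methanol and run your HPLC. If sonicates make T3 where the medium shows none, choose your lines from the sonicates.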